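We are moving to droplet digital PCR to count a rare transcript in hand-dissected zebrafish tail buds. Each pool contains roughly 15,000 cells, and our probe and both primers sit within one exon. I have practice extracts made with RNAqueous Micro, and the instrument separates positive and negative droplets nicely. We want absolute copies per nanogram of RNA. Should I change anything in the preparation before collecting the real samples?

Best answer: Yes, because droplets count genomic copies of that exon too. RNAqueous Micro's DNase can leave DNA that outlasts even another digestion. Switch to RNeasy Plus Micro, where the gDNA Eliminator column by itself usually leaves mere traces at this scale.

That advice is thinly tested, so verify it on tail buds. Skip reverse transcription and run 2 ng of RNA in qPCR for a multicopy repeat and an ordinary genomic target, beside water controls. The repeat reveals what single-copy assays overlook. If it alone appears weakly, extra DNase is optional. If both appear, digest and check again.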